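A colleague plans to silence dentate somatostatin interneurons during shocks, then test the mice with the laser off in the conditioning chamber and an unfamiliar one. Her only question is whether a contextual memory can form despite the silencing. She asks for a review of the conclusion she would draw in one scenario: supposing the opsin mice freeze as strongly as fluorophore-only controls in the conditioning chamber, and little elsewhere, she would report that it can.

She should go ahead with that conclusion, using the tests she has planned.

The difficulty with this kind of experiment arises when laser-off freezing is low and is taken to mean that no memory formed. In mice, silencing these cells during shocks leaves a fear association that appears when the silencing is reapplied. Experience differs among labs, so anyone facing low recall should check their own animals with OFF-ON-OFF sessions in both training and novel contexts, in counterbalanced order.

Her scenario has strong freezing that is specific to the conditioning chamber. The memory is already visible without light, so there is no apparent absence to explain. That outcome is also plausible, since dentate silencing need not produce a detectable recall deficit. Turning the laser on again could address whether silencing also evokes fear, but neither answer would undo her evidence of contextual learning.

The routine procedure is sufficient:

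1. Condition both groups with identical shocks and light, recording freezing before the first shock so that general immobility is not mistaken for fear.
2. About 24 hours later, test both chambers with the laser off, balancing which comes first within each group.
3. Score the first 3 minutes of each session blind to group, using one definition of freezing throughout.
4. Confirm opsin expression, fiber placement and effective inhibition, because normal learning would say little if the cells had never been silenced.
5. For each mouse, subtract freezing in the unfamiliar chamber from freezing in the conditioning chamber. Report that difference and the comparison between groups with confidence intervals, so readers can see how large a deficit the data exclude.

If the mice behave as she supposes and the silencing is verified, she should report that contextual fear memory formed despite dentate somatostatin silencing during the shocks, and add no further sessions.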